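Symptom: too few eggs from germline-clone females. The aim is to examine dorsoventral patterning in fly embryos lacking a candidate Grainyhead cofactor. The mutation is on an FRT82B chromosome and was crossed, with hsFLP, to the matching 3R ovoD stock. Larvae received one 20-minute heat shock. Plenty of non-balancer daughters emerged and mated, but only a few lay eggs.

The mutant/ovoD daughters are alive and plentiful. Switching to GFP-marked clones is necessary when that class dies, as it does with grh over the common 2R ovoD chromosome. This 3R combination is plainly viable, so keep ovoD.

These females lay only if they contain clones, which makes weak induction the first suspect. Heat-shock larvae at 37°C for one to two hours on each of two consecutive days, and cage more females. Treat a wild-type FRT82B control alongside. If only the control lays well, investigate a requirement for the gene in oogenesis.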